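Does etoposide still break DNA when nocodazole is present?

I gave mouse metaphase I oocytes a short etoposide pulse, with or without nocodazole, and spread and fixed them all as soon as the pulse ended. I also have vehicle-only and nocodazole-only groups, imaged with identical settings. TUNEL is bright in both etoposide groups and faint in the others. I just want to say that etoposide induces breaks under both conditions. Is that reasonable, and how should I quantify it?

Compare each etoposide group with its own undamaged control, so that etoposide plus nocodazole is set against nocodazole alone. Outline the chromosomes using the DNA stain, subtract background from the TUNEL channel, and obtain one mean per oocyte. Then calculate damaged minus undamaged within each independent replicate, and report that increase with its confidence interval. A consistent rise in both conditions supports your statement.

TUNEL does become misleading when damaged oocytes are left to recover without microtubules. Their bivalents lose their organisation during that period, and the signal can fall even though damage persists, probably because the enzyme reaches fewer breaks. That can make poor repair look excellent.

You fixed everything at the end of the pulse, so your oocytes had no recovery period, and you are not interpreting a decline. Freshly induced breaks still raise TUNEL in nocodazole. Read the increase as DNA breakage in the ordinary way. You do not need comet assays or chromosome axis staining to make this claim.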